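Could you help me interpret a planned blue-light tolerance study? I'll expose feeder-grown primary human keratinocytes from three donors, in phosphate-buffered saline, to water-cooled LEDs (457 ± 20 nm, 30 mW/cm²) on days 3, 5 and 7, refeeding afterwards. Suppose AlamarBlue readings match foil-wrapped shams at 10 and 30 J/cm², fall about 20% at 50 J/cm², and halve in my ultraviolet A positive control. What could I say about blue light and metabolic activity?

Before crediting the drop to blue light, I'd consider whether the LEDs leak ultraviolet A. That band ends at 400 nm, nearly 60 nm below your peak, and blue LED emission falls steeply on that side. Even a generous rough allowance of 0.2% gives only 0.1 J/cm² at your top dose, whereas suppressing keratinocyte metabolism with long-wave ultraviolet A generally takes several to tens of J/cm². Stray ultraviolet is therefore an unlikely explanation.

Your exposures last about 6, 17 and 28 minutes, so the highest dose also means the longest time in saline and the most opportunity to warm up. Shams held for matching times account for the saline, and water-cooled LEDs at this irradiance are unlikely to heat the wells to damaging temperatures. Saline also avoids the toxic photoproducts that riboflavin generates in illuminated medium.

Any feeders left in the assay wells will also reduce AlamarBlue. To explain the whole drop, they would have to supply a fifth of the signal and be wiped out, or two fifths and be halved. That is unlikely after routine feeder removal or once keratinocytes dominate the well. If you are plating onto a fresh feeder layer for the assay itself, include exposed and sham feeder-only wells to estimate their share.

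You could say that, in cultures from these three donors, three exposures to 457 nm light caused no detectable change in metabolic activity at 10 or 30 J/cm² each, while 50 J/cm² each (150 J/cm² cumulative) lowered it by about 20%. The ultraviolet A control shows that the assay could detect impairment, and the onset of a measurable effect lies between 30 and 50 J/cm² on this schedule. Because AlamarBlue measures reducing activity per well, you would need cell counts to distinguish fewer cells from less active ones, and unchanged readings support metabolic tolerance without establishing safety in skin.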